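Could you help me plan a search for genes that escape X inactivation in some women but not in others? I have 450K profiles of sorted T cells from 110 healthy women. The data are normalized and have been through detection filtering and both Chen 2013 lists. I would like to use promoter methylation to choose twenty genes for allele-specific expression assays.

Most people would start by ranking promoters by their variance between women. Here that could favour genotype effects, since a variant under a probe can resemble variable escape, and Chen's polymorphic file skips both sex chromosomes. Only the cross-reactive file reaches them.

First, match each file to the manifest and total its probes per chromosome, as overall removal rates conceal this gap. Next, apply an up-to-date variant annotation with confirmed X entries. Using allele frequencies above 1% should cost you roughly 150–180 X probes. Check the actual number, rebuild your promoter averages from the survivors, and then pick your twenty.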